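A radiochemist naturally assumes that attaching fluorine-18 to an amino acid ester leaves the rest of the molecule alone. Yet heat and base can turn some into its mirror image. Even delivering the fluoride with a neutral salt helps little, probably because the salt flushes basic ions from the cartridge holding the fluoride.

Notice what carries over: a liquid that sounds harmless does not guarantee harmless conditions. Now consider a plant experiment.

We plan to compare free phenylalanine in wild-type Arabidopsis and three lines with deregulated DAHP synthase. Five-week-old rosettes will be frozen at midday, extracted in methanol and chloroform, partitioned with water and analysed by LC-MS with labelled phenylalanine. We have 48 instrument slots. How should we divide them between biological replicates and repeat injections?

Before allocating anything, see that we are trusting one step merely to move molecules, although our groups differ in what it might react with. Any susceptible molecule can leave such a step as something else, and will do so in every replicate.

Water is our innocent-looking salt, and arogenate, phenylalanine's precursor, is our vulnerable ester. About half becomes phenylalanine. Wild type has little arogenate, whereas deregulated lines can read up to sixfold too high, on limited evidence. We would measure an exaggerated difference very precisely, and the labelled standard, which tracks losses, would give no warning.

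The remedy reverses the radiochemist's, because alkali protects arogenate. Partition with cold 1% 2-amino-2-methyl-1-propanol at pH 10, cutting conversion to 5% or less. Freeze-dry, then resuspend in 80% methanol containing 1 mM NaOH. Arogenate also forms phenylalanine ions inside the spectrometer, so separate the two by zwitterionic HILIC and integrate only the peak at the standard's retention time. Then spend your sample slots on independent plants, all prepared this way.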